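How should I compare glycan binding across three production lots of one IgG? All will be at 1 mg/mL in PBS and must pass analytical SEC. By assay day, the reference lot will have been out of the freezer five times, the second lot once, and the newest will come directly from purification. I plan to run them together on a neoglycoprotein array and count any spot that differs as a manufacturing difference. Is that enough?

No, because your lots also differ in freezing history. IgG frozen in plain PBS can gain false array signals that look selective and build with successive cycles. Your reference could seem to have a specificity that the newest lot has lost, and passing SEC would not rule out this artifact.

Use the newest lot to test your handling. Keep one portion unfrozen, freeze and thaw a second five times in PBS, and put a third through five cycles after adding one volume of 1 M trehalose per four of antibody. Do the same with a protein-specific control IgG. Array everything at equal concentrations, paying attention to DNP-BSA and the α2-8, α2-4-linked Kdo trisaccharide. Flag any spots that plain freezing adds.

If an older lot shows suspect binding, try preparative SEC first and array it again, since cleanup isn't proven to rescue freeze damage. Stabilize future lots before their first freeze and keep single-use aliquots at −80 °C. Base manufacturing conclusions on unfrozen or stabilized samples with matched handling.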